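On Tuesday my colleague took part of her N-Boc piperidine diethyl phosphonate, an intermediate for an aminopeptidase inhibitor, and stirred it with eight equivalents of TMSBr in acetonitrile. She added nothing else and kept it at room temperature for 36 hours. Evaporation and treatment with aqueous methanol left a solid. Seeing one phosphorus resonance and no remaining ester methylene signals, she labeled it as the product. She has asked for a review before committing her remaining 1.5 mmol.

Those observations support ester cleavage, but they do not show what happened at nitrogen. Two equivalents of ethyl bromide formed in the flask where the piperidine was being unmasked. Mild, base-free conditions do not reliably stop them reacting, because dry TMSBr deprotection may generate too little acid to protonate all the amine. Any N-ethyl product would survive evaporation and probably accompany the target through extraction or desalting.

She should examine the solid by LC-MS for material 28 mass units above the target. An ethyl methylene near 3.2 ppm would point to N-ethylation, whereas one near 3.9 ppm would point to monoester. If there is no alkylation, she can keep her conditions. Otherwise, she should trap the ethyl bromide as it forms, using 3-mercaptopropyl silica and triethylamine together. Triethylamine by itself could make matters worse.

1. Start with 0.25 mmol of substrate. The silica mass in grams is mmol of substrate times thiol equivalents, divided by loading. Four equivalents at 1.2 mmol/g require 0.83 g of dry silica.
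2. Combine these with 1.0 mmol of triethylamine under nitrogen, adding dry acetonitrile until the slurry moves freely.
3. Add 2.0 mmol of TMSBr dropwise at 0 °C and let the mixture warm to room temperature.
4. Monitor quenched aliquots until the Boc group and both esters have gone. Top up the TMSBr if progress stops, since silica consumes some.
5. Filter, rinse with acetonitrile, evaporate and stir in aqueous methanol for an hour. Wash the silica with aqueous methanol to recover retained product.
6. Remove triethylammonium salts by ion exchange, then repeat the ethylation check. Done earlier, the NMR check could mistake those salts for the impurity.

Should ethylation persist, she should raise the thiol charge and cut the reaction time. Support for this procedure comes from one compound family and does not prove that both additives are essential, which is why the small run comes first.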